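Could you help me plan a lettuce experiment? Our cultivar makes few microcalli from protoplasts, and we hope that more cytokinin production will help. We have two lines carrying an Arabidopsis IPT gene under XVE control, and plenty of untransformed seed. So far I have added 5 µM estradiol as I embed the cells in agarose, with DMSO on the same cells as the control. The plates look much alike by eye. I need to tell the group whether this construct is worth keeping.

Keep it until you have compared it with untransformed lettuce. XVE is not always silent without estradiol, and cells can respond to small amounts of cytokinin. Your plates could look alike because the gene does nothing, or because both sets already benefit from it. Only the parent cultivar can separate those explanations.

First, watch a culture daily and note when divisions start. Use two induction times, one at embedding and one just before those divisions. Inducing freshly isolated cells may be less effective than waiting.

Next, isolate the parent and one line in the same session, and embed them at matching density with your normal hormones. Leave one well per genotype alone. At each time, give separate wells of each genotype DMSO or 0.1, 1 or 5 µM estradiol, with 0.1% DMSO in all of them. That comes to 18 wells. If you must cut something, cut 5 µM, since strong induction can overshoot.

Count microcalli on day 14, or on a later fixed day if your cultivar needs it, and divide by protoplasts plated. Average fields within each well. Do three separate isolations and treat them as blocks.

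Base your decision on line versus parent under each matching treatment, untreated and DMSO included, correcting for the nine tests. Don't rely on the interaction test, because a constant advantage can give no interaction. Compare treatments within the line afterward to pick a working recipe.

Finally, measure IPT transcript by RT-qPCR in parent, uninduced and induced cultures, and plot efficiency against it. If uninduced cells beat the parent and estradiol only lowers the yield, the leak may supply all you need. Confirm that in your second line, since insertion site or a better preparation could mislead you. If uninduced cells match the parent in expression and growth, your original control is sound.

This approach has thin support, from auxin synthesis in Arabidopsis, so let your own series decide the dose and day for lettuce.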